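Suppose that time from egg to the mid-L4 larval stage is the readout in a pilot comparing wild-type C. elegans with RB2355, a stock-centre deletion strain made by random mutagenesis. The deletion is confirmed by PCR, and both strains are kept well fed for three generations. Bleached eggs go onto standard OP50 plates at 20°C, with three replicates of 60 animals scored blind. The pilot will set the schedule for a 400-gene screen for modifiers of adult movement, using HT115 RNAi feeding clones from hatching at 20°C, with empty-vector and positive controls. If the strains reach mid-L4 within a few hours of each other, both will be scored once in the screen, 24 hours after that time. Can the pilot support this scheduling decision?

If the two strains will develop in step during your screen, you would expect them to reach mid-L4 together in the pilot. The question is whether they could match in the pilot and still diverge in the screen.

Three blind replicates of 60 animals should reveal a delay of more than a few hours. Three well-fed generations deal with recent starvation, and both strains are bleached alike. RB2355 may carry background mutations that PCR of the deletion won't reveal, but that matters for attributing a phenotype to the gene. For scheduling, you only need the timing of the strain as it is.

The temperature also matches, but the food does not. The pilot uses OP50, an E. coli B strain, whereas the screen uses HT115, a K-12 derivative, normally on plates containing IPTG and antibiotic. These bacteria differ nutritionally and can alter worm metabolism and developmental rate. An equal shift in both strains would merely move your scoring age. However, the deletion or a background mutation could make RB2355 respond differently, so that it keeps pace on OP50 but runs ahead or behind on HT115. I don't know that it does, but your pilot would look the same either way.

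That matters because movement changes with age and size in early adulthood, and you will score only once. Empty-vector controls might reveal the mismatch, but only after the screen was under way. Normalising to them would not necessarily repair it, since a knockdown can have different effects at different ages and so appear to be a strain-specific modifier. Individual clones may also delay development, but that can be checked among the hits, whereas a baseline mismatch would affect all 400 comparisons.

So the OP50 pilot cannot safely set this schedule. Run the same pilot on empty-vector HT115, using plates prepared and induced exactly as for the screen. If the strains reach mid-L4 within a few hours there, keep the shared scoring time. Otherwise, score each 24 hours after its own mid-L4.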